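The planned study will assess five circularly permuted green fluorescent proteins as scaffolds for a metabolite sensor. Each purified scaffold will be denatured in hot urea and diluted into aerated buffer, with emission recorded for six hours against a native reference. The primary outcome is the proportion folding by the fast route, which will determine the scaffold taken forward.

Refolding traces can contain chromophore maturation without deliberate reduction, typically 10–20% of the signal at about 0.02 min⁻¹ in GFP. Counting it would depress our primary outcome.

We will therefore fit three exponential phases where supported, estimating every rate. Each scaffold will also be denatured with 5 mM dithionite and diluted into dithionite-free buffer to obtain its single-exponential reoxidation rate. Where this matches the slowest phase, the outcome will be A1/(A1 + A2), with A3 reported separately. Mismatches will prompt checks for aggregation and intermediates. Because the assignment is inferred, we will test whether deoxygenation suppresses that phase.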